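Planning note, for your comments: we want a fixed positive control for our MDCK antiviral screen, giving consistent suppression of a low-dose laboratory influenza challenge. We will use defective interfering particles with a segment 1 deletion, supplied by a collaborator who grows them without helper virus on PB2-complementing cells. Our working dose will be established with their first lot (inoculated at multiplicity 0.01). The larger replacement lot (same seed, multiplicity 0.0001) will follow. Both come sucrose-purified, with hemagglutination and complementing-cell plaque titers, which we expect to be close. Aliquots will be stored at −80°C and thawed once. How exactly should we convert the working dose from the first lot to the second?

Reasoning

The natural conversion is to match complementing-cell plaque units, with hemagglutination as a check on total particles. That works if the lots have the same interfering activity per unit. The shared seed, purification and single thaw make differences from identity or handling unlikely, and sucrose purification should remove most soluble interferon. The hundredfold difference in production multiplicity is harder to dismiss.

On PB2-complementing cells, your particle effectively behaves as a replicating virus, so it can accumulate additional defective segments of its own. Higher multiplicity favours their propagation through earlier coinfection, whereas very low multiplicity tends to select against them. The first lot could therefore contain extra interfering particles that form no plaques, even on complementing cells, yet still help suppress your challenge. Hemagglutination would not distinguish these from other particles, and sucrose purification would not reliably remove them. Similar titers would argue against a gross difference, but both assays are too coarse and indirect to establish equal potency.

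My expectation is that the second lot may be weaker at the same plaque dose. I'm unsure of the size of that difference, and it could be negligible, but a fixed control shouldn't depend on assuming so.

Convert by measured interference. Reserve enough of the first lot to run both side by side in twofold dilutions, using your actual MDCK screen, challenge dose, timing and readout, on about three separate days. Use the plaque titers only to centre the series. Fit the volume of each lot giving half-maximal suppression, since comparing only fully suppressive doses would hide a difference. The new working volume is the old working volume multiplied by the second lot's half-maximal volume divided by the first lot's. If the second needs three times as much to reach that midpoint, use three times as much. Confirm that this dose reproduces your required suppression before fixing it for the screen.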